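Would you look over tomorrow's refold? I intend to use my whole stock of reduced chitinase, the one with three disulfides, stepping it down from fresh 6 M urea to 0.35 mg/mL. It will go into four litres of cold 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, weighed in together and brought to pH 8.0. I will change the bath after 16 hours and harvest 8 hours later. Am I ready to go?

Your timing and concentration are sensible, but you are setting the pH after adding something that moves it a long way. That habit assumes the movement is an error. Sometimes it is doing useful work, and then tidying it away weakens the very additive you included for protection.

You would see the meter read about 10–10.5 once the arginine dissolved. At that pH the chitinase molecules probably repel each other more and sort out their disulfides sooner. The mechanism is unproven and nobody has a cutoff, but one three-disulfide chitinase aggregates when the buffer is acidified again, and yours could do the same with your entire stock in the bag.

Make tomorrow a small trial instead. Get the phosphate and salt to pH 8.0, then add the free base at 8.71 g/L, or 34.84 g for four litres. Chill it, log the pH, and leave it high. Draw off two portions and bring them to pH 9 and 8 with HCl. Give each of the three buffers its own bath and one small bag, on your existing schedule. Check turbidity at 340 nm, spin, and assay the supernatants at the same pH. Hold back the rest of your stock until you know which bath recovers the most total activity.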